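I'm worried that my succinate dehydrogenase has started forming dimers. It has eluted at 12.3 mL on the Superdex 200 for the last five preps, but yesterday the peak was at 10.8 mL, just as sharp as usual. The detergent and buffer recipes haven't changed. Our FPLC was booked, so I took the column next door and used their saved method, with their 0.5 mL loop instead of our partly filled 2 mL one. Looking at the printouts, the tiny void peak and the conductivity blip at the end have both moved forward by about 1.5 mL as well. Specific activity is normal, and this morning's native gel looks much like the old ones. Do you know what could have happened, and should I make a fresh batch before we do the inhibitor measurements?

Your protein is almost certainly unchanged, and you don't need a fresh batch. Dimerization cannot move the void or the salt peak, so a 1.5 mL shift in all three means that the zero of the volume axis has moved. The normal activity and native gel agree.

The shift matches the difference between the two loops, and there are two likely ways for it to arise:

- In your partly filled 2 mL loop, the sample may have about 1.5 mL of buffer ahead of it, depending on the plumbing and flow direction. Their small loop would remove that delay.
- Their method may set zero at a different point, such as after emptying the loop rather than at the start of injection. The injection marks and sample application settings will show this.

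To compare the runs, subtract the void position from the main peak position on each printout. From your numbers, that distance is unchanged, so go ahead with the inhibitor measurements. If you ever want a molecular weight estimate from their system, run the standards there with the same loop and method.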